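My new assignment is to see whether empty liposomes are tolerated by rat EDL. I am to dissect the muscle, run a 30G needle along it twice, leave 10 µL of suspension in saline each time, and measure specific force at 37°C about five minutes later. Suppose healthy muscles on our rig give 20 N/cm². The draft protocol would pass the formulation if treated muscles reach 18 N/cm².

That cutoff would fail plain saline. It is tempting to allow just a few percent for such a thin needle, but two lengthwise passes reduce maximal specific force by around 30%, with or without fluid. My planning baseline should be 0.7 × 20 = 14 N/cm².

So I need enough rats for untreated, needle-only, saline and liposome groups, all tested at the same time after dissection. The gap between the first two will tell me what the procedure costs. The gap between needle-only and saline will tell me what the liquid adds, and I expect nothing detectable. I'll do every injection myself, with the same grip and track length.

For the readout I'll use 150 Hz tetani. A quick twitch check would be easier, but it can look fine in an injured muscle.

The draft was meant to tolerate a 10% loss from the formulation, which on this baseline means about 12.6 N/cm². I'll rewrite the criterion as 90% of the force measured in our concurrent saline-injected group.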